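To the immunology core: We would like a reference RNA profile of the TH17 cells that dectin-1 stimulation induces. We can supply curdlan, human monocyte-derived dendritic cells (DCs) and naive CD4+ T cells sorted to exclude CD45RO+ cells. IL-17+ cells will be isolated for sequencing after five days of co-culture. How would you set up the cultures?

Reply: Memory-cell carryover is the usual concern, but your sort deals with that. What remains open is when the instructing cells meet their responders. If instructions develop in stages, responders that arrive early can commit before the last stage is ready.

After sensing curdlan, DCs take many hours to activate TGF-β, which restrains IFN-γ in TH17 cells. This is probably why brief priming yields mostly IL-17/IFN-γ co-producers, while long priming yields mostly cells without IFN-γ. A same-day setup could give you a reference rich in IFNG and TBX21, wrongly labelled as typical of dectin-1.

Because priming time can reverse the phenotype, we would prime each donor's DCs for both 3 h and 48 h, keep unstimulated controls, and add T cells at 1:1. Extra 3 h wells would receive active TGF-β1 at 20 ng/ml, which should reduce co-producers to about a fifth of IL-17+ cells if its absence is responsible. We would check this by staining before sequencing, and label every profile with its priming time.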